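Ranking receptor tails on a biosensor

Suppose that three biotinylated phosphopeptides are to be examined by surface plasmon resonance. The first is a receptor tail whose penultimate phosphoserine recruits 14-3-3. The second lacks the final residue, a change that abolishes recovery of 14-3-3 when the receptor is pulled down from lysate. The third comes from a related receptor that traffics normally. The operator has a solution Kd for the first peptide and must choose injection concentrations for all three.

A pull-down band arises only when the cell has phosphorylated the tail, the phosphate has escaped phosphatases, and the complex has survived washing. Before washing, occupancy is about f × P/(Kd + P), where f is the phosphorylated fraction and P is the concentration of excess 14-3-3. Removing the final residue can lower f while raising Kd, and two moderate defects can erase the band. The chip carries fully phosphorylated peptide, so treating the truncation as a nonbinder may overestimate its Kd tenfold or more.

1. Multiply the parent's Kd by 3 to 25 to bracket the truncation. A 1 µM parent would suggest 3 to 25 µM. This range has a narrow basis and needs a pilot run. Allow for the related receptor being the weakest of the three.

2. Capture each peptide at low density, with unphosphorylated peptide as a control. Do not use the truncation as the blank.

3. Inject a strongly binding isoform, such as gamma or eta, from 1 nM towards 100 µM. Sigma alone may miss the interaction.

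4. Fit the reference-subtracted plateaus to response = baseline + amplitude × P/(Kd + P), then add concentrations near the fitted Kd.

5. Remeasure the parent on the chip and calculate ratios from that value, because surface and solution constants can differ fivefold.

6. If another phosphosite lies immediately upstream, test singly and doubly phosphorylated peptides. The extra phosphate can greatly weaken binding.

7. Assess phosphorylation in its own experiment. Keep kinase reactions brief so that slow substrates cannot catch up. Estimate cellular f on phosphate-affinity gels beside phosphatase-treated and serine-to-alanine samples.

8. Compare the truncation with the functional relative. If it binds at least as tightly, affinity alone cannot account for a loss of function. Examine phosphorylation and other partners, including the COPI retrieval coat.

None of this predicts retained binding when a deletion removes the phosphoserine itself.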